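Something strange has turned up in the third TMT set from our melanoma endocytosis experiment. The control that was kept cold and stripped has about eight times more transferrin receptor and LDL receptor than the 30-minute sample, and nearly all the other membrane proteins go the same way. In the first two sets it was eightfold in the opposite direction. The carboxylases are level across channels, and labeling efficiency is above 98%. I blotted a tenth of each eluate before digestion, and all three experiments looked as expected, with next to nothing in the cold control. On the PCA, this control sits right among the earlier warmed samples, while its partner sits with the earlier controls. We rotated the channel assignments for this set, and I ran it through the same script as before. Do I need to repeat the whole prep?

No, this is almost certainly a swap of sample identities, most likely because the script still uses the old channel assignments. Your blots show that the eluates were right before digestion, and the eightfold reversal and exchanged PCA positions are just what a swap would produce. The carboxylases bind streptavidin regardless of surface labeling, so they would stay level either way.

I'd check these in order:

- Compare the script's channel map with your bench record for set three. Look at the raw reporter intensities for transferrin receptor, before any normalization. If the channel you recorded as warmed is the high one, the error is in the analysis, and you only need to correct the map and rerun. Watch for columns selected by position, and for N and C channels being reordered by sorting.
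- If the script matches the record but the raw intensities are still reversed, two tubes or TMT reagents were probably exchanged after you took the blot aliquots. Check tube labels, rack order and any facility submission sheet.
- If the records don't settle it, run a little leftover material from each of the two samples separately. Labeled peptides saved before pooling will show which tag each tube received, while unlabeled digest will show which is rich in receptors.

Check every channel in this set, because an outdated map could also have exchanged similar samples without showing up on the PCA. If you use a pooled reference channel, confirm that too, then redo the normalization and statistics.

If you find a documented error, correct it, note the change and keep the set. If the only evidence is the expression pattern, avoid silently relabeling it. Report the inferred swap and show that the conclusions hold with and without set three. I'd only repeat that replicate if its identity remains unresolved and an important conclusion depends on it.

For future rotations, have the script read a separate sample sheet for each set, filled in as you add the tags.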